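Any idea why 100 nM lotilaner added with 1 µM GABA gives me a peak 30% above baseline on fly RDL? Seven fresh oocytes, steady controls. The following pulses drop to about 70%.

This is very likely a real effect. When lotilaner arrives together with low GABA on previously unexposed fly RDL, it can enhance the first response and inhibit only the later ones. Seven oocytes with steady controls make drift unlikely, and 1 µM GABA is usually low on the fly RDL curve, where small changes in gating show up strongly. There are three possibilities to separate, much the likeliest first:

1. Lotilaner enhances the current before inhibition takes over. Preapply it for 3 to 5 minutes, watching for any current from drug alone, then add GABA. I'd expect the overshoot to disappear. It may also shrink with coapplication at EC50 GABA, but that needs testing.
2. The solutions differ slightly. At the foot of the curve, about 15% extra GABA could explain your peak. Split one GABA batch between both tubes and match the DMSO.
3. The drug line delivers faster, sharpening the peak. Compare rise times and swap lines.

The quickest check is a mock switch to GABA plus vehicle through a clean drug line. If that stays flat and lotilaner still raises the peak, report the enhancement separately, leaving the mechanism open. Measure peak and end-of-pulse current for each pulse, since averaging pulses can cancel enhancement against block. Fipronil at 100 nM is a useful control, as it should inhibit from the first pulse.

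For potency, use EC50 GABA with preincubation and keep pulsing in drug until responses level off. Expect deeper block that way, even if your coapplied pulses hold steady at 70%. Take a fresh oocyte for each test, because lotilaner washes out poorly.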